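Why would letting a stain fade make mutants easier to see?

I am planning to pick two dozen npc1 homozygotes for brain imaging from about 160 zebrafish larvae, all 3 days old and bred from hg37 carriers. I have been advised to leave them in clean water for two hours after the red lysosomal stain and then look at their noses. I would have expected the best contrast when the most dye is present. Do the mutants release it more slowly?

Slower release is one possibility, but the cause is unsettled. The effect itself is clear: straight after LysoTracker Red staining, 3-day-old mutants are just a little brighter than their siblings, whereas two hours later their olfactory placodes are still intensely red and the siblings' are not.

The dye collects in acidic organelles, and losing NPC1 traps cholesterol in late endosomes and lysosomes. An enlarged compartment may hold dye longer. Alternatively, mutants may take up more and lose it at the same rate, so that siblings simply drop out of sight first. In that case the ideal wait would depend on dye dose and microscope settings. Your sort works either way.

Rinse the larvae twice and give them an hour in the dark in LysoTracker Red DND-99, diluted 1:1000 in egg water. Follow with three rinses and the full 2 hours in dye-free egg water. Then anesthetize with 0.16 mg/ml tricaine, mount in 3% methylcellulose and view under a fluorescence stereomicroscope. Nearly all larvae with strongly red placodes will be homozygotes, so take your two dozen from those.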